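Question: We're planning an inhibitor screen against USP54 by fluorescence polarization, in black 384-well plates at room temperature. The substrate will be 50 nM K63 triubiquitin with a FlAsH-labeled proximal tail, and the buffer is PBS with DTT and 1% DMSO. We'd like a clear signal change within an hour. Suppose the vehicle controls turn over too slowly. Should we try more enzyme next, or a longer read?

Best answer: Your vehicle controls are supposed to represent an undisturbed enzyme, but they contain a small molecule of their own, the probe. Whatever is put in every well becomes part of the baseline, so no comparison between wells can reveal what it does to the reaction.

This particular probe, FlAsH, impairs USP54. It is an arsenical that binds thiols, and the enzyme has a catalytic cysteine and three zinc sites, which makes for a plausible but untested explanation. If the effect persists at 50 nM substrate, you would be screening an already hindered enzyme and calling that full activity. Either of your adjustments could improve the signal while leaving this in place. There is no established correction factor, and desalting may fail, since bound dye could be responsible.

Change the label first. Make an acceptor ubiquitin ending in a short, single-cysteine tail in place of its last glycine. Incubate a tenfold excess with 180 µM K63 diubiquitin, E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C, and isolate the trimer by cation exchange. Attach TAMRA–maleimide, quench, and remove leftover dye. At 3 µM, where Coomassie can detect them, check that the new chains are cut as quickly as unlabeled ones. Then return to 50 nM in plates and titrate USP54 over roughly 0.06–4 µM.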